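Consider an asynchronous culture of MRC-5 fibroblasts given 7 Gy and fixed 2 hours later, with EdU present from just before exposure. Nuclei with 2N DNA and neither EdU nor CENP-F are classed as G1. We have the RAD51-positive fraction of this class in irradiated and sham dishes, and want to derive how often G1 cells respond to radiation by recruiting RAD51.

Suppose N cells remain in G1 throughout, and a fraction p respond. Meanwhile, M cells irradiated in G2/M divide, yielding 2M EdU-negative daughters, a fraction q with foci. Ignoring background, we observe

f = (Np + 2Mq) / (N + 2M).

Thus f can be positive even when p is zero. Isolating p requires M = 0, so keep parallel dishes in 50 ng/mL nocodazole from 1 hour before irradiation until fixation. Exclude mitotic and 4N cells and subtract matching shams. Provided S/G2 foci still form, the blocked value estimates p, and any excess with vehicle suggests inherited damage.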